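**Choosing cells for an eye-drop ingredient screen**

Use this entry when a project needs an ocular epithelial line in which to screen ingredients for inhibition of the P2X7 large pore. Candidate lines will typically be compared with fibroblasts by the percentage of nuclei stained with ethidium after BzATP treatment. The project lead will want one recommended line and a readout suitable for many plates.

The screen can support claims about the large pore only if the chosen cells demonstrably form it. Ranking lines by final ethidium count does not ensure this. HCLE corneal monolayers score about as high as pore-forming fibroblasts, yet begin uptake later and show no detectable entry of the larger dye TO-PRO-3. The finding is established for that line, so qualify other candidates individually.

1. **Test every candidate with both dyes, in separate wells.** This step matters most, because the canonical pore should admit both. Use the culture conditions intended for the screen.

2. **Run IMR90 fibroblasts alongside, and give all cells vehicle and selective P2X7 antagonist wells.** These show that each dye can be detected and whether its entry depends on the receptor.

3. **Apply 100 µM BzATP and acquire images continuously for 20 minutes at 37°C and 5% CO2.** Log onset as well as percent positive, since equal totals can conceal unequal starts.

4. **Score attached cells only.** Shedding cells pick up TO-PRO-3 and could make an unsuitable line appear to qualify.

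5. **Read the controls first.** Repair the assay if the fibroblasts lack antagonist-sensitive uptake of either dye. Set aside candidates whose uptake the antagonist fails to reduce, because their signal cannot be attributed to P2X7.

6. **Retry ethidium-only candidates with more agonist or more time.** This may bring out slow TO-PRO-3 entry. Retain all controls to catch nonspecific staining. If nothing changes, log ethidium uptake without detectable TO-PRO-3 under those conditions. Do not list the line as lacking pores, since the test cannot exclude a small number.

7. **Recommend a line with antagonist-sensitive uptake of both dyes.** Ethidium alone is then an adequate routine readout under the qualifying conditions. Requalify if those conditions change. If no ocular line qualifies, run the large-pore screen in the fibroblasts and identify it as a fibroblast screen.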